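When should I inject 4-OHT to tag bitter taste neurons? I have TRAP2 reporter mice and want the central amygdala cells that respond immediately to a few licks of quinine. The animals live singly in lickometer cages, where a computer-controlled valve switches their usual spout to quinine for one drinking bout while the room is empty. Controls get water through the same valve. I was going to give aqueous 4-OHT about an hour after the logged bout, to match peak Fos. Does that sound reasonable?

Yes, keep your one-hour schedule.

Early dosing causes trouble in the central amygdala when delivering the stimulus activates the region too. With a formalin injection, for example, being held and pricked induces CreER that is still around when the drug arrives. People then wait about five hours, because the response to the needle fades while formalin keeps driving activity.

Your mice get quinine from their usual spout with nobody in the room, so there is no handling or puncture at delivery to wait out. You also want the immediate response to a brief taste. A long wait would let the CreER in those very cells decline, costing you signal without cleaning anything up.

Accustom the mice to handling beforehand, and give both groups 4-OHT at the same interval after drinking. That injection is itself a needle stick, but it comes with any delay you choose, and your water group shares it. Then compare labeled-cell density between quinine and water at matched rostrocaudal levels, counting each mouse as one replicate.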